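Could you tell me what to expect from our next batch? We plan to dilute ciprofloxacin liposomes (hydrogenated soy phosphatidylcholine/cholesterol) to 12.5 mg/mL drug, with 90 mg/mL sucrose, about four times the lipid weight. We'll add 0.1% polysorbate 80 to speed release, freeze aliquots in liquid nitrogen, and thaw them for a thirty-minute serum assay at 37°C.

Most people would ask whether you have enough sucrose, but 4:1 is the ratio that works for these vesicles. I'm more concerned that you've chosen an additive for what it does in a liquid and are then freezing it. Good behaviour in one state doesn't guarantee it in the other, even with a protectant. Here the additive is polysorbate 80, which agglomerates these liposomes on freezing despite sucrose, for unknown reasons. The concentrations at which it fails aren't established, but expect lumps of lipid and an uninterpretable assay.

Use polysorbate 20 or Brij 30, which both tolerate freezing. With 0.1% polysorbate 20, equilibrate for thirty minutes before freezing and expect about 15–20% free drug on thawing. That burst is most of what you gain, since freezing crystallises the encapsulated drug, which then releases at roughly half the unfrozen rate. If you need faster release throughout, leave the liposomes unfrozen and add 0.2–0.4% polysorbate 20 under hypotonic conditions.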